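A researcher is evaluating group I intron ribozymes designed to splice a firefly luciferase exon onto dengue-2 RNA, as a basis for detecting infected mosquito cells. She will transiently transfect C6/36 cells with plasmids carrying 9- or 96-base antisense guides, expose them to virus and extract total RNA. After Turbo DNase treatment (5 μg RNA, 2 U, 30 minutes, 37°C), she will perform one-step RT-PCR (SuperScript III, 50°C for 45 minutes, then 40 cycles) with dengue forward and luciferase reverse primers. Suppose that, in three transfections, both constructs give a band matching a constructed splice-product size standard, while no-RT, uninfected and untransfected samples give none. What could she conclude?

I'll trace how a dengue sequence could end up joined to luciferase. The two primer sites begin on separate molecules, so neither unspliced construct RNA nor leftover construct plasmid should amplify exponentially. Contamination from the size standard would, but it should also appear in the no-RT or uninfected samples, which are blank.

After extraction, unreacted ribozyme and viral RNA remain together, and both the DNase and RT steps supply warmth and magnesium. Could they splice there? The normal first step needs guanosine or a guanosine ribonucleotide, which purification largely leaves behind, and dGTP is a poor substitute. Hydrolysis could allow a trace of reaction, but I would expect much more from the many hours in cells with abundant GTP.

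Next, reverse transcriptase starts in luciferase and could jump to viral RNA, and 40 cycles can reveal rare chimeras. To mimic this result, though, it would have to leave near the intron-exon boundary and land near the targeted uridine, or make another jump of equivalent length, consistently. The guides hold the RNAs together, but they lie beyond the intron, so switching or PCR recombination through the guide sequence would retain several hundred intron bases and give a larger product. Jumps without homology should give assorted sizes. Getting the predicted size with both a 9-base and a 96-base guide fits splicing much better, since the ribozyme specifies that junction.

I think she can reasonably conclude that both constructs trans-splice the luciferase exon onto dengue-2 RNA, most likely within the infected cells. Sequencing the band would confirm the exact junction and reading frame, and a catalytically inactive intron would formally establish the mechanism, though I expect both to agree. An endpoint band does not tell her which guide is more efficient or whether enough active luciferase is made to detect infection, so luminescence against uninfected transfected cells is the next measurement.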